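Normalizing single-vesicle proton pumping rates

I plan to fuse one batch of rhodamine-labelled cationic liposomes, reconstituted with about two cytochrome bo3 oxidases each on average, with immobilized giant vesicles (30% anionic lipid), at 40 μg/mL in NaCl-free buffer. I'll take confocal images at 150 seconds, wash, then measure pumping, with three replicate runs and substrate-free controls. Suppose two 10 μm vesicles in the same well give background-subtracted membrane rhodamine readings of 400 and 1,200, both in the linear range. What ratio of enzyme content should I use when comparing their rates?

When a cationic liposome fuses with an anionic giant vesicle, it delivers its rhodamine lipid and its oxidases together. Membrane fluorescence in the linear range therefore measures liposome material delivered per unit area. Your two vesicles have the same diameter, so their readings also compare total delivery.

Some liposomes will carry no enzyme, roughly 14% if loading is Poisson with a mean of two, and these might fuse more or less readily than loaded ones. That would change the number of enzymes delivered per unit of dye, which matters for an absolute turnover number. To change your ratio, though, the preference would have to differ between the two vesicles. They have the same lipid composition and draw on the same batch in the same well for the same time, so any such bias is shared and cancels.

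Random variation in loading should also be small. As a rough estimate, adding just 1% to the area of a 10 μm vesicle takes a hundred 100 nm liposomes, and at that number the sampling error in enzyme content is only about 7%.

Use a ratio of 1:3. After subtracting the substrate-free drift, divide the brighter vesicle's initial pumping rate by three to compare it with the dimmer one, or divide each rate by its rhodamine reading. Equal volumes mean that no size correction is needed, and matching normalized rates would indicate the same activity per enzyme.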